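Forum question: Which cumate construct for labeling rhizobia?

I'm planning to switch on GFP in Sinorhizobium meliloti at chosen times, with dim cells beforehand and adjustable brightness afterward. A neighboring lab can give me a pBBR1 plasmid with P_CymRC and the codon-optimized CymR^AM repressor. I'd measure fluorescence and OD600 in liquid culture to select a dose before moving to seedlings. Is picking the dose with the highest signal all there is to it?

Best answer: The usual approach is to accept the evolved cassette and optimize its maximum signal, but that says nothing about how dim or adjustable the cells will be. In E. coli and Burkholderia cenocepacia, on pBBR1, this repressor's S110G and A171V substitutions raise uninduced expression and together shorten the titration range. Whether rhizobia behave the same way is unsettled, so compare it with a revertant in your strain.

Make a second plasmid with both Ser110 and Ala171 restored, leaving P_CymRC and the codon optimization intact. Grow three cultures of each at every dose in your normal medium. Try 2.5 to 400 µM cumate in ethanol, plus ethanol alone, keeping the solvent volume constant. Compare (fluorescence − blank fluorescence)/(OD600 − blank OD600), and use a GFP blot where the signal is close to background.

Take the revertant to your seedlings if it is dimmer uninduced and bright enough when induced. If it isn't, pick by the dose range you need. If you can't run the comparison, start with the revertant.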